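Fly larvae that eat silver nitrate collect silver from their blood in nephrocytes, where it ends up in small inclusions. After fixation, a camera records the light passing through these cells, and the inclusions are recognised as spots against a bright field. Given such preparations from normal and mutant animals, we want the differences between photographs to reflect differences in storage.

The telling detail is that silver compounds react to light. A spot's visibility depends on absorption, and yellowish, unexposed deposits absorb little visible light. UV turns them lastingly brown, probably through reduction to metal. Appearance therefore reflects both silver content and previous illumination. Excluding UV risks faint spots, while uneven exposure creates false differences, so illumination must be both sufficient and equal. Give each cluster roughly 10 seconds from a mercury lamp through the DAPI filter, then photograph in brightfield. The timing is approximate, so verify that a spare darkens no further.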